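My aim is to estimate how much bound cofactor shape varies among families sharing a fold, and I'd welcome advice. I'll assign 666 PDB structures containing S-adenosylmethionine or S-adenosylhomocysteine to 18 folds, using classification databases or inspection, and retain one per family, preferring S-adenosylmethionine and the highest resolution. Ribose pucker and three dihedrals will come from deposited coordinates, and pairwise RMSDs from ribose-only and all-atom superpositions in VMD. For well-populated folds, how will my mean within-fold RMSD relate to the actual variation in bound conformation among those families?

Let's write the observed RMSD squared as roughly the true difference squared plus the coordinate error squared from each structure. We can then ask whether poorly ordered ligands make those error terms dominant.

These cofactors usually sit in defined pockets, with the adenine packed, the ribose hydroxyls hydrogen-bonded and the amino acid end anchored. We are also choosing high-resolution representatives. With a rough error of 0.3 Å per ligand, a true difference of 1.0 Å reads as about 1.1 Å. To mimic an extended-to-folded change, errors would need to approach an ångström or more across many entries. A few bad ligands are plausible, but widespread disorder on that scale is unlikely.

The ribose alone is more delicate. Pucker changes move ring atoms by only a few tenths of an ångström, and refinement restraints can influence them at modest resolution. We should therefore give little weight to tiny ribose-only differences, though they barely affect the overall shape comparison.

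We also mix two ligands, but they differ by one methyl group and its accompanying charge, and generally bind similarly. Matching their shared atoms in VMD should leave only a small effect.

For well-populated folds, then, our mean all-atom RMSD should be a fair estimate of the real variation among those families, inflated by roughly a tenth or two of an ångström. Values below about 0.5 Å are near the noise floor, and we can inspect the density for any striking outliers.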